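A chromatographer naturally assumes that visible, repeatable peaks can be trusted. Yet when the shell proteins of the gene therapy vector AAV2 pass through a hot hydrophilic interaction column, two overlap, and some VP1 is counted as VP2. Whenever two things arrive together, one can collect the other's signal, however often you repeat the run.

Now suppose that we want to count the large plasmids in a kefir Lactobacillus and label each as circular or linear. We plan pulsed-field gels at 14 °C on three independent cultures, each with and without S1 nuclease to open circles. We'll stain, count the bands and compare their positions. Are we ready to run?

Our count depends on everything having its own place on the gel. But a circle can sit in the untreated well and, after S1, land on a similarly sized linear plasmid. That's our VP1, disappearing into its neighbour. All three cultures would say one plasmid where there are two. Cooling helps the chromatographer, but adjusting our run won't reliably part linear DNAs of equal length.

So the plan needs more, because the same band in both lanes sets only a lower limit. Sequence the strain and probe a Southern blot for each replicon separately. Keep the wells on, since that's where a retained circle shows up. And because some circles do run untreated, check topology with one cut, well clear of any suspected ends. Two shorter fragments mean linear, and one full-length fragment means circular.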